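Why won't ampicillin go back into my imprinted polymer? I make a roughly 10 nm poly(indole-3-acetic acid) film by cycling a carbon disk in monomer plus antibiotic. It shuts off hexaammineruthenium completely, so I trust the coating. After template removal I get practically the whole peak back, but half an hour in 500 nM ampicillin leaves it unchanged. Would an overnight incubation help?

It may already be going back in. Template removal thins and loosens the polymer, so a coating that once stopped everything can become almost invisible to hexaammineruthenium. Longer soaking won't fix that.

Try ferricyanide, 10 mM in phosphate at pH 7.4. Your anionic film should keep restricting it after extraction, which lets occupied sites lower the current. Verify that the extracted peak sits clearly below the bare one, then compare the fractional drop on rebinding with that of a template-free film. If ferricyanide also comes back completely, your extraction may be damaging the coating.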